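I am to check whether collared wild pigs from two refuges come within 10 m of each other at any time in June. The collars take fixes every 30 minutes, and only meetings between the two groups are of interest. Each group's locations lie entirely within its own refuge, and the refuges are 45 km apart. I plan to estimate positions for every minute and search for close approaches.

Would I need raw rates alongside the interpolated ones? That matters when animals have contacts in their fixes, as pig group-mates do, because interpolation can remove some of them.

These groups are 45 km apart. No pair drawn from different refuges has a raw contact to lose, and neither metres of GPS error nor half an hour of walking could bridge that distance. I will fit each track, run the 10 m search as planned, and answer from the interpolated positions alone.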